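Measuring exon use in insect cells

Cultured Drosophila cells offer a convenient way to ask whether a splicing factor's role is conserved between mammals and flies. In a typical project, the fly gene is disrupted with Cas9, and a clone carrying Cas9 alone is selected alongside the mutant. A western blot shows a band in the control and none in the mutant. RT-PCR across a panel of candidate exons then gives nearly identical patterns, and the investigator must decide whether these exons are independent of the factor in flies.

Declaring the exons independent would mistake a fact about two clones for a fact about normal cells. A selected control can keep its band, and enough activity for the protein's essential job, while making far less than the starting culture. If it retains a quarter, you see a quarter of a linear effect and perhaps nothing at exons requiring a threshold amount. Such reduced expression is documented in just one cell line, so measure it in yours.

Blot several controls beside twofold dilutions of parental lysate, with a loading marker, and keep those nearest the undiluted parent. Repeat the RT-PCR on these, the mutant and the parental culture, calculating included/(included + skipped) for each exon. Include several established targets, since one very sensitive exon can respond when the rest cannot.

If the parent differs from both original clones, restore the factor in steps up to the parental amount to separate dosage from other clonal changes. Independence under these conditions becomes credible when control expression matches the parent, known targets respond, and brief RNAi in parental cells agrees.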